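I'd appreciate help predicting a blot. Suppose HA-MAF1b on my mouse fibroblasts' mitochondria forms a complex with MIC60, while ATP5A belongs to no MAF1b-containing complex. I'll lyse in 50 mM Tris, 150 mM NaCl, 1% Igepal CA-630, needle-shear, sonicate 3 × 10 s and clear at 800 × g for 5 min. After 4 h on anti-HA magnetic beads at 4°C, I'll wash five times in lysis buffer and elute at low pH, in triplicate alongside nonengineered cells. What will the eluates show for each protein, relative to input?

Eluates from the tagged cells should show strong HA-MAF1b recovery, a clear MIC60 band and little or no ATP5A. MIC60 will probably be recovered as a smaller fraction of its input than the bait, since only part of the cellular pool will be bound. Nonengineered cells should show MIC60 and ATP5A in the input, no HA-MAF1b, and essentially blank eluates for all three.

An 800 × g spin would leave intact mitochondria in the supernatant, so it is fair to wonder whether the beads could pull down whole organelles or membrane pieces, bringing ATP5A along. That would require the membranes to survive lysis. At 1%, Igepal is far above its critical micelle concentration and dissolves both mitochondrial membranes at ordinary lysate concentrations. You are also shearing, sonicating and washing five times in the same detergent, so appreciable membrane carryover is unlikely.

This nonionic buffer usually preserves stable protein contacts, so MIC60 should stay with the bait while ATP5A washes away. Any trace of ATP5A on a long exposure should be heavily depleted relative to input.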